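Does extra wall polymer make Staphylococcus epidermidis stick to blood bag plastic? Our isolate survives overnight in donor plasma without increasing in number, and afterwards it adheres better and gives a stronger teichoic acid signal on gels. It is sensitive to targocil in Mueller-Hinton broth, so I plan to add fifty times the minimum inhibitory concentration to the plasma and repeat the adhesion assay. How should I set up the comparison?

Run inhibitors of two different pathway steps side by side, and measure teichoic acid in the plasma-incubated cells before you interpret adhesion. A large multiple of the broth dose does not guarantee a block. With nondividing S. aureus in serum, the export inhibitor targocil can leave the polymer elevated where first-step TarO inhibitors prevent its rise. The reason is unknown, and that narrow evidence may not transfer to your species.

Using one plasma batch, prepare untreated, targocil, tarocin A1 and tunicamycin cultures, plus an exponential broth reference. Try 64 µg/ml tarocin A1 and 128 µg/ml tunicamycin as starting points, present throughout, and plate to check that they are sublethal.

Extract equal numbers of cells. Measure polymer by native polyacrylamide electrophoresis with alcian blue, and D-alanine by enzymatic assay. For each, (treated − broth)/(plasma − broth) gives the fraction of the increase remaining. Change the dose or drug until it approaches zero.

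Only then does unchanged adhesion argue against the extra polymer. If adhesion falls, look for agreement between the TarO inhibitors and check peptidoglycan, which tunicamycin can also reduce.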